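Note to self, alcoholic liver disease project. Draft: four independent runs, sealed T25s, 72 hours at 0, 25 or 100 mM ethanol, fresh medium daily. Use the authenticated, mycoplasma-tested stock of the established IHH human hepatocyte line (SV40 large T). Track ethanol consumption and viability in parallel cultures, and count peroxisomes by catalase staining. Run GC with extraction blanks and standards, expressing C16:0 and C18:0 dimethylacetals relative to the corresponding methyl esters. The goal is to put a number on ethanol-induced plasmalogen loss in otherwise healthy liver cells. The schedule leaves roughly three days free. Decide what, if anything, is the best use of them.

The ethanol and control flasks share sealing, feeding and handling, so restricted gas exchange and serum lipids should affect them similarly. Sealing and daily replacement limit evaporation, the parallel cultures will reveal toxicity, and blanks and standards cover contamination and peak identity. None of that needs three more days.

What about the comparison implied by "otherwise healthy liver cells"? IHH cells stand in for normal hepatocytes, yet they proliferate, carry large T and have adapted to long culture. Authentication establishes their identity without showing that their ether lipid metabolism is normal.

Could the readout feel that difference? It could, because fractional loss depends on the starting pool. Liver is already relatively poor in plasmalogens. If this line makes fewer still, the dimethylacetal peaks could sit too near the quantification limit to show a decline. An unusually large pool could give a precise percentage with little bearing on liver. The 0 mM flasks would share either abnormality, and catalase staining would not expose it, since peroxisomes can import catalase while making plasmalogens poorly.

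The line may also oxidize ethanol weakly, as many cultured liver cells do. That would limit interpretation, but consumption is already being tracked. Nothing in the draft compares the starting plasmalogen content with that of healthy cells. An abnormal baseline is only a risk, but it would affect all four runs, and testing it requires no ethanol exposure.

I would spend the three days running untreated IHH cells through the planned GC method beside uncultured, cryopreserved primary human hepatocytes, ideally from two or three donors, with matched lipid input. If the IHH ratios are near the primary range and the peaks would remain quantifiable after halving, proceed as drafted. If the ratios are severalfold different or the peaks barely measurable, move the experiment to primary hepatocytes, with input scaled to give adequate peaks, before investing in the four runs.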